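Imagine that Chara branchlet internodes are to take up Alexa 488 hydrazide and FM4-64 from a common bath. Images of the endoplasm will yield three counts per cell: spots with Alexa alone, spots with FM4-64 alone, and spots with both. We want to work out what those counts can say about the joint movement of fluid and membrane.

An Alexa-positive endosome scores as double-labelled only if it contains FM4-64 and that signal is bright enough to detect. Call the fraction containing the dye c, and the fraction of those detected d. Then:

F = both / (both + Alexa alone) = c × d.

Sorting could lower c. So could staggered passage of the dyes through the wall, though that mechanism remains conjectural. Weak staining would lower d. A single value of F cannot distinguish these possibilities.

A 10 minute room-temperature pulse, chased for 20 to 30 minutes, gives F below 0.6 in these cells. Reading 1 − F as sorted cargo assumes that both dyes entered together and that detection was complete, and the counts guarantee neither.

A useful schedule should therefore give both dyes ample opportunity to enter and be seen. A long cold load and warm chase raises F above 0.9, whichever factor is responsible. Accordingly, apply 2 mM Alexa 488 hydrazide with 10 µM FM4-64 for 45 minutes on ice, wash, chase about 40 minutes at room temperature, and calculate F from those images.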